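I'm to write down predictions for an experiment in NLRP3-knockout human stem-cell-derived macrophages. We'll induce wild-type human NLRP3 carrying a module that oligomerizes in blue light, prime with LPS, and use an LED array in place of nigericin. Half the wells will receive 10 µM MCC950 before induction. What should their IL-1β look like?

Light will activate this protein by dragging copies together. Whenever assembly is forced, a drug that guards the dormant shape may be overruled. Here the light module could prise open the NACHT domain that MCC950 holds closed, so inhibition may be weak, and we could misread that as pyrin domains signalling by themselves.

In mouse macrophages, scaffold-clustered NLRP3 can escape MCC950 despite a normal sequence and pretreatment, probably through such loosening, yet other NLRP3 inhibitors still work. With a different species and scaffold, I can only predict that resistance is possible and wouldn't prove a NACHT bypass.

To settle it, I'll verify MCC950 on nigericin-stimulated parental cells and add oridonin at 0.5–2.5 µM and CY-09 at 1.5–6 µM, keeping doses that spare a trimerized pyrin domain. If NACHT carries the signal, these should reduce it, and a Walker A mutation should remove it.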